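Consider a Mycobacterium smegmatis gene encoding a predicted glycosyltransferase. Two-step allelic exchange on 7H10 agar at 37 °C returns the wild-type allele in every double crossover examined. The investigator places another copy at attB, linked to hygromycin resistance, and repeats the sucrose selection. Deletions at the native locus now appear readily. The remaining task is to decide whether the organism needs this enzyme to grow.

Try to replace the attB copy with an empty vector in the deleted strain. This tests viability, whereas allelic exchange also demands that a mutant form, compete with its siblings and tolerate sucrose. A viable null can fail those demands, although how commonly is unknown.

After verifying that attB holds the sole intact copy, transform parallel aliquots with equal amounts of a kanamycin-marked attB vector, with and without the gene. Select on 7H10 at 37 °C with kanamycin only, allowing time for late colonies. Identify hygromycin-sensitive clones, and establish the gene's absence from candidate nulls by PCR and Southern blotting. For each vector, divide verified replacements by micrograms of DNA used.

Comparable yields show dispensability under these conditions. Antibiotic-free passage and screening for vector loss then provide an unmarked null for growth measurements and complementation. Replacement by the gene-bearing vector alone strongly supports essentiality. Very scarce nulls should be sequenced for suppressors. Failure of both vectors permits no conclusion, and a copy that cannot be exchanged calls for regulated depletion.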